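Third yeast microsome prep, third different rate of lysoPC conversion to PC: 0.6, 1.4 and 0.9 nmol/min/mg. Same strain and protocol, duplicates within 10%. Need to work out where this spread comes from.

My best bet is that the preps differ in how much of their protein is actually ER. Tight duplicates argue against pipetting, while variable breakage and soluble protein carryover could easily shift activity per mg twofold. But if I assayed each prep on a different day, I haven't yet separated prep from assay variation.

First, I'll run fresh aliquots of all three together with one substrate mix, and remeasure protein on one plate. I'll use two protein amounts at 2, 5 and 10 minutes, keeping conversion below about 15%. If the rates converge, the assay or protein measurement was responsible, with ageing acyl-CoA the first suspect. That calls for single-use aliquots.

If the spread remains, I'll measure an ER marker such as NADPH cytochrome c reductase. Constant activity relative to the marker means variable enrichment, so I should standardise bead beating and wash the 100,000 g pellet. Otherwise, I'll look at growth stage and handling, harvesting at a fixed OD600 near 1, keeping everything cold with protease inhibitors, and thawing only once.

If it still varies, I'll prepare controls alongside every comparison and use at least three independent preps. It's also worth freezing a pooled reference now to include in every assay.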